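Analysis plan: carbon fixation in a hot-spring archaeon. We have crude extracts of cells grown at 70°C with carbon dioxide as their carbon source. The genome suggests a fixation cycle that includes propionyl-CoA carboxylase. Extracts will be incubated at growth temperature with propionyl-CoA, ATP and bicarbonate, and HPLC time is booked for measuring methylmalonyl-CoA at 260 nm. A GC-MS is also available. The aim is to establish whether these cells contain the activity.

In hot crude extract, methylmalonyl-CoA can hydrolyze too quickly to accumulate, even if no later enzyme of the pathway touches it. Detection at 260 nm depends on the CoA moiety, so an active sample can read as zero. Our primary readout will therefore be the product's own free acid, [¹³C]methylmalonate formed from [¹³C]bicarbonate. Succinate is an unsafe substitute, since hydrolysis may come before the mutase acts.

1. We will spike authentic methylmalonyl-CoA into extract at 70°C and fit its first-order loss constant, k. With constant production, the fraction remaining at time t is (1 − exp(−kt))/(kt).
2. Reactions will contain extract, 1 mM propionyl-CoA, 40 mM NaH¹³CO₃, and 5 mM each of ATP, MgCl₂ and dithioerythritol in 100 mM Tris, pH 7.8. Separate controls will lack ATP or propionyl-CoA.
3. Aliquots will be stopped after 0, 5 and 10 minutes at 70°C and dried under nitrogen. Hot acid is excluded because it can decarboxylate malonates.
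4. Residues will be heated in equal volumes of MTBSTFA and anhydrous acetonitrile for 30 minutes at 70°C.
5. GC-MS will record the [M−57]⁺ ions at m/z 289 and 290. Standards will distinguish methylmalonate from its isomer succinate by retention time.
6. The labeled signal will be the area at 290 minus r times the area at 289, where r is the 290/289 ratio of unlabeled standard, about 0.24.

We will report activity if this signal rises with time and requires both ATP and propionyl-CoA. We will give no rate without calibrating recovery and accounting for remaining thioester and downstream products.

Experience with this approach is narrow, so the spike will test whether it suits our archaeon. If the thioester persists, HPLC is adequate and any absent peak needs another explanation. If it vanishes without yielding methylmalonate, we will follow downstream products.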